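Dear colleague,

MG132 is meant to reveal whether the proteasome destroys a protein: block disposal, and the protein should build up. With an introduced gene, however, prolonged high doses can leave less protein, because its messenger RNA declines. Nobody knows why, but the blot now reflects supply as well as destruction.

Fly geneticists meet something similar when judging the gene regulator Yorkie by two of its products, DIAP1 and bantam. Overactive TOR growth signalling lowers both, possibly through a response favoring cell death, while Yorkie's transcriptional activity appears unchanged. In each case the manipulation has its own way of reaching the readout. Now to your proposal.

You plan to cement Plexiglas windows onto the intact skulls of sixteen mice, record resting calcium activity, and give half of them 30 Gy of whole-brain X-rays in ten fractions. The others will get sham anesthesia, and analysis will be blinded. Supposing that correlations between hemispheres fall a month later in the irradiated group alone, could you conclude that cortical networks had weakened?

Your treatment also strikes something that the readout depends on. Light must cross the window, just as protein must come from RNA, and a poorer view drags correlations toward zero. Finding lower amplitudes too would settle little: like the two Yorkie indicators, both measures could fall for a reason unrelated to your question.

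Pilot experience is that this regimen can spoil the optics of an attached Plexiglas and cement window, by an unknown mechanism and amount. Your baselines and shams would all be recorded through unirradiated windows. The decline might well include real injury, but you couldn't say so without independent evidence such as electrophysiology.

Please reverse the order. Randomize age-matched mice, complete irradiation or sham anesthesia, and only then implant, perhaps 7–14 days later if scalp and weight permit. Give up the within-mouse baseline, and compare the two cohorts around day 28 at equal animal and window ages.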